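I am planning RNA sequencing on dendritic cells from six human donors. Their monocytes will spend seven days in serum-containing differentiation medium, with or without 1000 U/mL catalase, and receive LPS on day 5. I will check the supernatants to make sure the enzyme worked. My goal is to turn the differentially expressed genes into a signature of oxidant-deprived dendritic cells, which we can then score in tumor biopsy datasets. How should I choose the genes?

The usual approach is to confirm that medium H₂O₂ fell and label every catalase-responsive gene a response to oxidant deprivation. That label would point the wrong way. Under your conditions, medium H₂O₂ drops by about a third while the intracellular oxidant signal climbs by about 60%. You could end up calling biopsies oxidant-poor because they resemble cells with a raised oxidant signal.

Settle what the genes are responding to before you build the signature.

1. Split each donor's monocytes into six cultures: with and without catalase, each given vehicle, 20 nM MitoQ or 10 µM diphenyleneiodonium (DPI). Include all six from the outset, because intracellular oxidants contribute to the catalase phenotype. Both compounds raise the cells' low CD86, and MitoQ reduces their high LDL uptake.
2. On day 7, measure both compartments of every culture, using an Amplex peroxidase assay for the supernatant and CellROX flow cytometry for the cells. Compare with that donor's untreated culture. Call the CellROX result an oxidant signal, since the dye is not specific for H₂O₂.
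3. Read CD86 and viability at the same harvest, and collect RNA.
4. Run inactivated catalase alongside, and test the stock for endotoxin. Also substitute 250 U/mL glutathione peroxidase, which lowers CD80/CD86 more mildly.
5. Model expression with terms for donor, catalase, compound and the catalase-by-compound interaction. Where a compound lowers the signal and opposes a gene's response in viable cells, count intracellular oxidants as a contributor. DPI cannot locate their source, as it inhibits both NADPH oxidase and mitochondrial flavoproteins.

The higher signal most likely reflects extra oxidant production, which could be either compensation for lost peroxide or part of a macrophage-like state induced by the enzyme or an impurity. Name the full list a catalase-response signature, and take only the genes that pass step 5 into the biopsies as candidate oxidant-dependent genes.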